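In live U-2 OS cells, HaloTagged tandem PP7 coat protein stays on a single stem-loop of a membrane-anchored mRNA for only seconds, despite its reported nanomolar affinity. Expect roughly exponential dwell times averaging about 3.6 s. Assuming that tight binding means long binding will therefore mislead you: widely spaced frames miss most visits, and demanding long, continuous colocalisation risks rejecting working reporters.

In this system, signal loss mainly reflects dissociation rather than bleaching. Dwell barely changes with laser power and shortens on a weaker loop, although tracking dropouts could still cut some visits short. Why the protein leaves so quickly is unknown. Short visits need not mean a mostly empty loop, because unlabelled protein could fill the dark periods.

Measure dwell and recruitment separately. TIRF imaging of mRNA anchored through 24 MS2 loops works for both.

For dwell, a workable setup is one PP7 loop, sparse labelling (about 1 nM JFX-646 Halo ligand) and 100 ms exposures. Check in a pilot that typical visits span several frames, and shorten the interval if they do not. Segment traces into on and off states, and analyse the on-times. Off-times depend on protein concentration, so alone they do not give affinity.

Before calling disappearance dissociation, confirm that the RNA stays visible, vary laser power (an eightfold range works), and test a loop with roughly tenfold weaker affinity. If dwell falls as power rises, reduce the light and treat your value as a lower bound. If it holds steady and the weaker loop shortens it, treat it as approximate residence time.

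For recruitment, workable settings are 100 nM ligand, with 500 ms protein and 300 ms RNA exposures every 2 s for 5 min. Score an mRNA as positive if it colocalises for at least 8 s at least once. Never apply this filter to dwell measurements, since it would keep only about 11% of visits.

More loops raise recruitment: expect about half of mRNAs to score with one loop, 80% with three and 95% with twelve. These are not fractions of time occupied. Don't blame one-loop negatives on short dwell alone: they appear not to bind at all, possibly because the loop misfolds, whereas many positives bind repeatedly.

The same dwell should not be counted on for effector fusions, other coat proteins or other cells. Whatever you tether, measure its dwell in your own cells and choose your frame interval from that rather than from affinity. Check your scoring threshold against a no-loop control, which should score near zero.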